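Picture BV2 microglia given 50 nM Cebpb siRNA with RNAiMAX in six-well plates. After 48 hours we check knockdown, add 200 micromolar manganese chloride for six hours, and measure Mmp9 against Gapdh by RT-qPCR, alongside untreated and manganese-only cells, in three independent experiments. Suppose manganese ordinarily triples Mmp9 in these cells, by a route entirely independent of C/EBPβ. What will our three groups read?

If this misled me despite good knockdown and a clear manganese response, I would trace it back to transfection. Only the knockdown cells receive lipid and RNA, so neither comparison group can reveal their effects. BV2 cells can sense foreign RNA, and Mmp9 responds to inflammatory signalling, so I could mistake a delivery effect for a role of C/EBPβ.

How likely is that? To erase or double the threefold signal, transfection would need to shift Mmp9 two- to threefold, 54 hours later. A short duplex at 50 nM with RNAiMAX is usually tolerated, so I think a modest shift is more likely, though I can't exclude a stimulatory sequence.

I also wonder whether C/EBPβ supports basal Mmp9, which could lower the final level while leaving the tripling intact. Nothing given suggests a large contribution.

I therefore expect about 1 for untreated cells, 3 for manganese alone and 3 for Cebpb siRNA plus manganese, with successful knockdown leaving the induction intact. If the last two did differ, I would want non-targeting and Cebpb siRNA, each with and without manganese, before crediting C/EBPβ.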